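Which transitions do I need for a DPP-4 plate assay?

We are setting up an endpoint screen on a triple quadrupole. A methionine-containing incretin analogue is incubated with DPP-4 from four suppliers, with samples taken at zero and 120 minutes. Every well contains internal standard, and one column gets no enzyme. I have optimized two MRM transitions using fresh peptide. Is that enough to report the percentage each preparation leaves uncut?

Best answer: Add transitions for the oxidized full-length peptide, and count its signal as uncut. Your present transitions miss molecules that have gained oxygen, so those would be scored as digested. By 120 minutes, they can make up nearly half the material.

First acquire full scans of starting and final samples for each supplier. Look for fragments and for precursors shifted by 15.999n/z, where n is the number of added oxygens and z is the charge. Product ions shift too if they retain the oxidized residue. Widen any scheduled windows to catch the sulfoxide, which tends to come off earlier.

Sulfoxides can fragment differently, so use a deliberately oxidized standard to determine their response relative to unmodified peptide. Divide each area by its relative response, add all full-length forms, and divide by the internal standard area. Express the final value as a percentage of the starting one.

Your enzyme-free column cannot replace this, because one preparation may promote oxidation that buffer alone does not. Evidence on that dependence is limited, but tabulating the oxidized share by supplier will show whether it affects your plate.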